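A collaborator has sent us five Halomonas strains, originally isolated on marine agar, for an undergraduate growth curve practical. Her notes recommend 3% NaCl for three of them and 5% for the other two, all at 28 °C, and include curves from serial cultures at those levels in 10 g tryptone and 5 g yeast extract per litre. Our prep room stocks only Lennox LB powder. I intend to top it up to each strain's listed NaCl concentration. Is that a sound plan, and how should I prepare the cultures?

Yes, use the listed concentrations. A recommended NaCl level can mislead when it comes from a different base medium, such as Marine Broth, because Halomonas often needs more salt after moving into LB. Your collaborator's curves, however, were measured in 10 g tryptone and 5 g yeast extract per litre, which is the LB base. Her figures already apply to your medium, whatever the strains were first isolated on.

Lennox LB supplies 5 g NaCl per litre, so add 25 g per litre for the 3% strains and 45 g per litre for the 5% strains. Revive each strain in its own version at 28 °C, well ahead of the class, since recovery from frozen stock can take days. Subculture once in the same medium.

Have the students start replicate cultures at OD600 0.05, with a separate blank for each salt level. They can calculate growth rate as the slope of ln(OD600) against time over at least two hours of exponential growth. Use her curves to schedule the readings.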